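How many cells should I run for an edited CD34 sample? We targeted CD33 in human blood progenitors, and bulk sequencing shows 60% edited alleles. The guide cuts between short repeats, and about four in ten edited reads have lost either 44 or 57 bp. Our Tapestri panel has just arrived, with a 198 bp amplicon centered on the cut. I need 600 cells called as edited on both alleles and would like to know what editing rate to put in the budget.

Most people would confirm that the primers flank the edits and then budget on 60%, perhaps expecting the deletions to amplify especially well because they are shorter. That could leave you well short of cells. In a short droplet amplicon, deletions over about 40 bp can be badly undercounted despite intact primer sites. The suspected cause is weak recovery of the shortened product, which then misses typical calling thresholds of ten reads and 20% of a cell's reads at that locus.

Budget on about 36%, your small-indel frequency, until the amplicon is validated. Here is how to get there and check it.

1. Take the edited fraction, E = 0.60, and the long-deletion share of edited reads, L = 0.40, from your bulk data.

2. Work out the deleted product sizes. Yours are 154 and 141 bp, both under the rough warning line of 170 bp. If you can, also try a longer amplicon with reads that still cross the cut, though nobody should promise that it will help.

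3. Calculate E × (1 − L) = 36% for the case where missed alleles count as unedited. Where they are left out altogether, E × (1 − L) / (1 − E × L) gives 47%. Plan with the smaller number. Both describe what the assay may report.

4. Split one sample between bulk sequencing and a small single-cell run. Compare editing per allele and overlay the indel-size distributions. If only long deletions are depleted, suspect the assay, and examine junction reads, depth per cell, and uncalled cells to see whether the library or the caller lost them.

5. Calculate the cells required as 600 / (pilot biallelic fraction × genotyping rate). Be wary of zygosity here, since missing alleles distort that too.

The 40 bp boundary rests on little evidence, and library preparation or software could contribute. Should your pilot show the long deletions at their bulk frequency, go back to 60%.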